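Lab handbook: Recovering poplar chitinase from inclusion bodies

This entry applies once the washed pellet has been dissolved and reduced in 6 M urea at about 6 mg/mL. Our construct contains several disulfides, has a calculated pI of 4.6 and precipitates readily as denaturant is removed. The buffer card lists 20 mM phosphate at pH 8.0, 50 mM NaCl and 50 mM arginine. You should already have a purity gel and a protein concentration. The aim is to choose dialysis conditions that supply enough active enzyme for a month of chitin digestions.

Anyone who dissolves all three ingredients and then adjusts to 8.0 may wrongly conclude that arginine cannot rescue this enzyme. Added last, the free base yields a working pH of about 10–10.5, and neutralising it can take away part of what prevents aggregation. Steps 1 and 2 therefore matter most.

1. **Bring the phosphate and salt to pH 8.0 before adding 8.71 g/L arginine free base. Add no acid afterwards.** Record the pH at cold-room temperature, because the card does not describe the finished solution. Arginine hydrochloride is no substitute, as it does not raise the pH.
2. **Titrate two separate portions with HCl, to pH 9 and pH 8.** The benefit of alkalinity is poorly established, so it needs checking for each construct. When material permits, add a pH-matched carbonate control to learn whether the alkaline bath needs arginine at all.
3. Dilute slowly on ice with stirring, to avoid an abrupt loss of denaturant. Successive equal volumes of buffer with 2 M, 1 M and 1 M urea give 4, 2.5 and 1.75 M. Follow with half a volume of urea-free buffer containing 0.2 M arginine. Stay at or below 0.5 mg/mL, since crowding favours aggregation.
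4. Dialyse small bags cold for about 16 hours, renew the buffers and continue for 6–12 hours. Keep the baths separate so that the conditions stay distinct.
5. Record turbidity at 340 nm, soluble protein after spinning and specific activity at a single assay pH. Run a non-reducing gel to reveal disulfide-linked oligomers. Select by total activity, because solubility does not prove correct folding.
6. Move one folded aliquot into storage buffer first, so that any precipitation costs little.

Make urea fresh and do not extend the alkaline incubation, which risks carbamylation, deamidation and disulfide damage. Glutathione needs its own test because precipitation can follow good early recovery. Do not apply this entry to alkali-sensitive proteins or those with a pI near 10.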